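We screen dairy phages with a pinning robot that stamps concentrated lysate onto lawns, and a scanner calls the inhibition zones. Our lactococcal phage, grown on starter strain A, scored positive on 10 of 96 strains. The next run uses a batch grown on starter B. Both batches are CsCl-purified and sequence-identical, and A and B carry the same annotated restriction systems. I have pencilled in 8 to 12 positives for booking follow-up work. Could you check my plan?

Widen that forecast considerably. The strain that last produced a phage can shift its spot range severalfold, so 60 or more positives are possible, as is little change. Purity, identical sequence and matching annotations cannot exclude host-dependent DNA methylation, the suspected but unconfirmed cause.

If you have other phages grown on both A and B, centre your estimate on their shift. Evidence is too limited for a general multiplier. Before booking, pin both batches side by side at equal titre in triplicate, and keep a separate result for each production strain.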